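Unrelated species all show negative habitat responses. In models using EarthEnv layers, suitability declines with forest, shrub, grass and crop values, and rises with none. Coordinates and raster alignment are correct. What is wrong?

The models may well be tracking classification uncertainty. EarthEnv scores mix cover with agreement among source maps. Disagreement spreads the score across classes, so species recorded in poorly classified places seem to avoid everything.

To check, map each cell's highest class score, excluding open water but including classes you did not model. Compare it with suitability, and at presences versus background, as there is no established cutoff. If suitable sites score low, withhold claims of avoidance or edge preference. Mosaics, vegetation fitting no class and misclassification all look alike, and separating them takes field data or independent, finer imagery.

The 12 layers also total about 100, so each response is measured against whatever was left out, mainly urban land, water and barren ground. If records are concentrated there, every vegetation class looks negative. If you included all 12, the effects are not separately identifiable and can all shift negative together.

Shared sampling bias is another possibility, since people record near towns and watersides. Draw the background from records of similarly surveyed species, known as a target-group background, or weight it by recording effort.

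To tell these apart, bin each cover variable and plot the proportion of points that are presences, without any model. If a woodland species rises with forest in the raw data but falls in the fitted curve, the problem is the predictor set or plotting method. If it falls in both, compare urban and water scores at presences and background. An excess at presences across species suggests recording bias.

Also sum all 12 classes at each point. Totals far from 100, or many missing values, suggest a processing error, such as zeros being treated as missing or a fill value being read as cover.

Then refit with a few merged classes, including urban, and leave out a common one such as cropland as an explicit reference. Standard response plots create impossible totals, so instead predict realistic swaps, such as replacing 20 points of cropland with forest. If the signs remain unstable, use just one or two relevant classes per species. Also try climate alone, and canopy structure or productivity in place of land cover, though these may add little. Compare predicted area and map overlap as well as AUC, and avoid reporting the current curves as habitat avoidance.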